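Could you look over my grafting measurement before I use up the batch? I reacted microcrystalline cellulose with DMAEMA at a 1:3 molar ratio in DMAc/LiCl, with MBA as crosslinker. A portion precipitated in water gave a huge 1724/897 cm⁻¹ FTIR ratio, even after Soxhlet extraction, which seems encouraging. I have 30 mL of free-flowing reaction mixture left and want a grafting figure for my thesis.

Most of that signal may come from crosslinked PDMAEMA microgel, which survives Soxhlet extraction and can raise the ratio by an order of magnitude. At around 30 µm, it sediments readily while cellulose remains dissolved.

Add 40 mL of DMAc/LiCl to 10 mL of your remaining liquid. Spin for 10 minutes at 1,450 × g and decant through a 10–16 µm frit. Add water only to the clear filtrate, then wash, dry and remeasure the precipitate. Report this ratio as a relative index. Comparing it with your first reveals your own bias.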